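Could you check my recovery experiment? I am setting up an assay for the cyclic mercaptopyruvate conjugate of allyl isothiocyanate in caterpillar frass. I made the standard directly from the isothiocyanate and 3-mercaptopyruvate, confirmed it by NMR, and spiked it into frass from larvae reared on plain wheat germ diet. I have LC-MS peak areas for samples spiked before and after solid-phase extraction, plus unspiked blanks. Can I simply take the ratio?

Yes, the ordinary calculation applies. Cleanup can inflate this compound when a sample contains its 4-amino analogue, which derives from the cysteine conjugate and can convert spontaneously. Your standard was made from mercaptopyruvate and your larvae ate no isothiocyanate, so there is no source of that precursor.

Subtract any blank signal from both sets. Divide the mean area for samples spiked before extraction by the mean for those spiked afterward at the same nominal final concentration, and multiply by 100. Report that recovery with its spread across replicates at each spike level.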